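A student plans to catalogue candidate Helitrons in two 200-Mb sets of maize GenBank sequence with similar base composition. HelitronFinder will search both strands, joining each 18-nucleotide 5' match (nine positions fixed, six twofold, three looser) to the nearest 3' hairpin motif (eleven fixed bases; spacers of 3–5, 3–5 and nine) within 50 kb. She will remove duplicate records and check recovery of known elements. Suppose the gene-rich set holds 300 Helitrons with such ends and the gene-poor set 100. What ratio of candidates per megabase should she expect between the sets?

The real elements occur at 300/200 = 1.5 per Mb in the gene-rich set and 100/200 = 0.5 per Mb in the gene-poor set. The candidate list will also include any chance pairings of these short motifs. Because the sets have the same size and similar composition, chance would add about the same number to each and pull the ratio towards one. For example, 100 false candidates per set would turn 3:1 into 2:1, so the background is worth estimating.

Assume roughly equal base frequencies. Nine fixed and six twofold positions match with probability (1/4)^9 × (1/2)^6, or about one in 17 million. If the three looser positions each accept three bases, this falls to about one in 40 million. Searching both strands of 200 Mb examines 400 million positions, giving roughly 10 chance 5' matches per set, or 24 if the looser positions accept anything.

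Each of these still needs a 3' partner. Eleven fixed bases match about once in 4.2 million positions, and the two variable spacers allow nine arrangements, giving roughly one match per 470 kb. The chance of finding one within 50 kb is therefore about 10%. Any requirement for base pairing in the hairpin would lower it further.

That leaves roughly one or two false candidates per set, with perhaps one more from a chance 5' match lying upstream of a real 3' end. Maize sequence is not random, but the background would have to be more than ten times higher to shift the ratio appreciably. A chance 3' motif inside a real element would occasionally shorten its predicted length without changing the count.

With duplicates removed and known elements recovered well, she should expect about 1.5 versus 0.5 candidates per Mb, **a ratio of about 3:1 in favour of the gene-rich set**.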